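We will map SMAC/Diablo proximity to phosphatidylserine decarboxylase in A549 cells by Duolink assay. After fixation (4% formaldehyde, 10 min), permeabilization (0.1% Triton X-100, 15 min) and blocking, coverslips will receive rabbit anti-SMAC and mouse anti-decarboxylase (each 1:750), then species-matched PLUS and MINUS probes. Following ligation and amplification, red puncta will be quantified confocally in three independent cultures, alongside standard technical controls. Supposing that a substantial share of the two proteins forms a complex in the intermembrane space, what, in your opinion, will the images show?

Each Duolink spot reports two antibody-bound probes lying within roughly 40 nm of each other, so your antibodies first have to reach their targets. Fifteen minutes in 0.1% Triton normally opens fixed mitochondria adequately, and both SMAC and the decarboxylase's catalytic domain occupy the intermembrane space. A complex could mask an epitope, but nothing here suggests that it would.

Nonspecific binding or background amplification could produce spots without a complex. However, a spot needs both probes together, and your technical controls should expose most reagent background. With reasonably specific antibodies, I would expect a few scattered spots per cell, too few to obscure a substantial interaction.

If there were no complex at all, you could still see some mitochondrial signal, because the intermembrane space is narrow enough for unbound neighbours to fall within range. That limits any later claim of direct binding, but it does not alter the prediction under your assumption.

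I would expect numerous discrete red puncta in the cytoplasm, following the mitochondrial distribution, often densest around the nucleus and clearly above the negative controls in all three cultures. They will represent only a fraction of the complexes present, and are best reported as evidence of proximity.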